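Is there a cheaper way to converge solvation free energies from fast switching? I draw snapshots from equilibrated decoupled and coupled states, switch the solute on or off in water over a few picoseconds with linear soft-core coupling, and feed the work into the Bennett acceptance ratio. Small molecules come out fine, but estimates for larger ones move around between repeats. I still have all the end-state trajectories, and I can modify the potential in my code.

That size dependence suggests solvent lag. Water remains inside a growing solute and gets driven out late, so insertion dissipates a lot of work and the estimator has little overlap to use. Extra repeats help only slowly.

Try enveloping distribution sampling (EDS), keeping both your Lennard-Jones and electrostatic soft cores. Calling the decoupled state A and the coupled state B, implement

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))],

where β = 1/kT. With ΔU = U_B − U_A, the coupled forces get the weight λ_eff = λ/[λ + (1−λ)exp(sβ(ΔU−E))].

Do not copy the customary EDS settings. Positive s and a fixed offset are for visiting both states in one simulation. You need **negative s and a moving offset**, so that a configuration falling behind gets a larger λ_eff and sheds its trapped water earlier.

1. For every solute, compute the mean μ and standard deviation σ of ΔU in both saved ensembles. Match the energy definitions to your switches, and verify that singular overlaps are not controlling the numbers.
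2. Let the target follow E(λ) = (1−λ)μ_A + λμ_B.
3. Use s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Try α = −10, then nearby values. Approaching zero restores linear mixing, and going very negative confines the intermediates too tightly.
4. Run linear λ ramps each way. At every increment, accumulate the full change in U at fixed coordinates, including the part from E.
5. Run Bennett as before and add E(1) to the A-to-B answer, because you finished on U_B − E(1).

Judge the pilots by (⟨W_forward⟩ + ⟨W_backward⟩)/2, which should beat your linear runs. Forward and backward traces of ΔU and closest solvent distance should also separate less. A λ_eff that rises and falls can simply be the feedback working.

Plan on roughly 5 to 10 ps, and go longer if forward and negated backward work scarcely overlap. EDS will not make 1 ps switches reliable.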